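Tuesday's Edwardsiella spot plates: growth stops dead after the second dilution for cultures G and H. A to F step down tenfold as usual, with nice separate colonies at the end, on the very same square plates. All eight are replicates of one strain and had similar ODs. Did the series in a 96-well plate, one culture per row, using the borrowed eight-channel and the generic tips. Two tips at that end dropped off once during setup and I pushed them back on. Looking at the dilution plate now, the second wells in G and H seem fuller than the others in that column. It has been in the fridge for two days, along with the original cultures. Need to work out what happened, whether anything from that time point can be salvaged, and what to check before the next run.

Most likely the G and H tips weren't sealing and failed to draw from column 2. Those wells received liquid but passed none on, which explains both the extra volume and the abrupt stop.

For Tuesday's time point:

1. I'll keep A to F, which gives me six good replicates.
2. I'll measure the G and H volumes in columns 1 to 3. One extra transfer volume in column 2 would confirm the missed step.
3. If their first or second dilution spots are countable and the volumes add up, I can use those counts, flagged. Otherwise G and H are missing through pipetting failure, not zero.
4. Replating the refrigerated G and H cultures alongside A and B would show whether they dilute normally, but can't replace Tuesday's counts, since viability may have shifted.

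Before the next run:

1. I'll get tips made for that pipette and inspect the two end cones and any O-rings.
2. I'll draw up dye, check for level columns and no drips over 20 seconds, then run a mock series. If those channels still fail with the right tips, I'll use another pipette and tell the owner.
3. I'll check all eight levels at every transfer, and replace any loose tip rather than pushing it back on.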